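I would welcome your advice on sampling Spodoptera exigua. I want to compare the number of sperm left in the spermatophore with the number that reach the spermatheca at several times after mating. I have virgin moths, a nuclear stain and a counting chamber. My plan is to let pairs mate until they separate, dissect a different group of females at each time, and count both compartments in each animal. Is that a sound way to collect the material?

Yes, it is. Dissection causes trouble when you need to attribute a protein or enzyme activity to one sex, because the spermatophore forms against female tissues and secretions. To ask whether protein processing needs her continued presence in this species, you would remove her five minutes into copulation and collect the spermatophore that the male completes outside her.

Your measurement, though, is arrival in the spermatheca, and sperm can make that journey only inside a female. An externally finished spermatophore would give you no migration to count. There is also no doubt about which sex supplied the sperm.

Let each virgin female mate once without disturbance, note when the pair separates, and house her alone until her assigned time. Dissect out the spermatophore and spermatheca into separate drops of buffer, release the sperm, and stain and count both in the same way. Correct for any dilution, and keep the two counts paired by female when you compare times. Go ahead with natural matings and dissection as you planned.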